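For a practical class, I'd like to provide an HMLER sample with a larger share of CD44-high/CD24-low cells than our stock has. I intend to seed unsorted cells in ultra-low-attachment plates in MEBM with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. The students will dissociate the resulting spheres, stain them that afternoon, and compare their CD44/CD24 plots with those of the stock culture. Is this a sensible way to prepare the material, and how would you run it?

The usual way to favour stem-like cells is the serum-free mammosphere medium you describe, and its weakness appears when it is used to expand sorted fractions attached. With HMLER, the stem-like culture then becomes mixed with epithelial cells within two weeks, while the non-stem culture dies. For that job, one starts with complete medium containing 10% serum, which holds both phenotypes for about a month. Results differ between labs, so one also compares viability, morphology and markers in each medium first.

Your cells, though, will be unsorted and in suspension, and all you need is enrichment. In spheres, this medium raises the stem-like share because non-stem cells survive poorly and only stem-like cells divide. That is just what the class should see. I would run it like this.

1. Keep some of the parental stock growing in its normal medium to serve as the comparison.
2. Dissociate the rest into single cells, count the viable ones, and seed the ultra-low-attachment plates in mammosphere medium at your usual density.
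3. Let the spheres form on your normal schedule, checking under the microscope that they are floating. Expect some dead single cells among them.
4. On the day, have the students collect the spheres and dissociate them gently, and harvest the parental cells alongside.
5. Stain both samples with the same CD44 and CD24 antibodies and a viability dye, including your routine staining controls.
6. Select live single cells, place the marker gates using the parental sample, and apply the same gates to the sphere sample.
7. Have the students report the CD44-high/CD24-low percentage in each, which also confirms the enrichment in your own stock.

They should describe the sphere sample as enriched, without assuming that it is pure. There is no attached expansion and no non-stem fraction to keep alive, so go ahead with the mammosphere medium as planned.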